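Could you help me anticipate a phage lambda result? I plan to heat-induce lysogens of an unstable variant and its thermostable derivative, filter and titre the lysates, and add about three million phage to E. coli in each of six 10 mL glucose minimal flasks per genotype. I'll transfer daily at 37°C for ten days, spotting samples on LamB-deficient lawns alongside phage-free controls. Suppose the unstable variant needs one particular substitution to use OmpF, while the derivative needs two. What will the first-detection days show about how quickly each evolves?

Lambda mutates whenever it replicates, including during induction, so a particular substitution might occur in roughly one per million to ten million stock particles. Could your inoculum already contain an OmpF user? For the unstable variant it could contain a few, but growth to billions of phage should generate that same mutant many times in the first day or so, so removing those founders would barely shift detection. The derivative's double mutant should be far too rare to be carried in.

Expect the unstable variant to score positive first, probably within a few days in most flasks. The derivative should follow later and less consistently, perhaps leaving some flasks negative at day ten. That gap reflects its longer mutational path.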